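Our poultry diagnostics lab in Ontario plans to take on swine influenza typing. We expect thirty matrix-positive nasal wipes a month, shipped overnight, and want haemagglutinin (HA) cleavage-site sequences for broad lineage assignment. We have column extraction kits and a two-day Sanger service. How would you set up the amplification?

Before reusing anything, consider that your targets are changing while your tools were proved on the old ones. An assay responds to a tiny part of its target, and cousins that differ there can give nothing, however plentiful they are. Bacterial genomics has an example: a database screen can find the ail gene in one Yersinia species yet miss it in another, probably because that version lies too far from the reference.

Your poultry primers amount to that reference, and pig lineages to the second species. You could end up reporting good submissions as inadequate and undercounting the lineages they contain.

In Europe, universal HA primers validated mostly on avian strains can fail on the great majority of pig swabs, strong positives included. Mismatch is the probable reason. Following up with pooled lineage-specific pairs takes overall yield from about one in seven to three in four, though the evidence is modest and Canadian wipes need their own check.

I would skip the hunt for a more degenerate pair. Align recent North American swine sequences by lineage and give each its own pair, spanning 180–230 bases, with close 3′ matches. Pool at 0.2 µM per primer in one-step RT-PCR, starting with 45 cycles and 55°C annealing. Before accepting submissions, confirm that a known positive of each lineage gives readable sequence.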